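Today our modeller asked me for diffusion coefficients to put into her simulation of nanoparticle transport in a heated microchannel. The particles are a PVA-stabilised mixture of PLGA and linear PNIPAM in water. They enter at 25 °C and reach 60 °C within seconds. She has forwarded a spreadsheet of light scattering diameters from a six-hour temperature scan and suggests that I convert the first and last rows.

A spreadsheet like this comes from an instrument nudging the temperature up, pausing and reading, over and over. Covering 35 degrees in six hours averages about 0.1 °C/min. Her channel heats far faster, and uncrosslinked PNIPAM particles keep a hot size that reflects their speed through the transition.

That feeds straight into D = kT/(3πηd), with T in kelvin and η the viscosity of water at that temperature. If the scan's hot diameter d is nearly double the relevant one, my coefficient will be about half what she needs.

I'll remeasure at her concentration, taking five readings at 25 °C and five about 30 seconds after a direct jump to 60 °C. I want at least 10 °C/min, verified in the sample, and three cycles with cold recovery. The old scan can still locate the transition.

If the hot sizes disagree, I'll run several ramp speeds, each from cold, and fit d = a − b·log₁₀(rate). That relation has thin support, so I won't trust it out to channel speeds. She'll get a provisional D from my fastest jump, labelled with rate, weighting, medium and time since heating.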